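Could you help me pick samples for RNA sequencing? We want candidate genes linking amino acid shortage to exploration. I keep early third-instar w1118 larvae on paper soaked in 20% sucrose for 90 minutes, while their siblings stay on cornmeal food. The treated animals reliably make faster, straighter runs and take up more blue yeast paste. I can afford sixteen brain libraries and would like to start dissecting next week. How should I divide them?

Most people would sequence eight fed and eight treated samples. That contrast mixes protein shortage with sugar exposure and thirst. Expect your treatment to make larvae drink about twice as much, and expect a quarter of an hour on water to normalize their runs while they still lack protein. The blue paste cannot tell you why they move faster.

Start with behavior, using four groups matched for total time: fed, sucrose throughout, sucrose followed by 15 minutes on water, and starved on wet paper. Measure speed, drinking and yeast intake in each, so that every readout has its own rescue comparison. Wash quickly and uniformly, and never pool larvae in water before dissection.

If the rescue works in your hands, make four independent libraries per group. Changes that water reverses are candidates for water balance. Changes shared by all three deprived groups are better nutritional candidates, although wet-starved larvae lack calories too.

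Be cautious with that sorting. The rescue is established for baseline crawling, and transcripts may recover more slowly. Check promising genes by qPCR over a longer period on water.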